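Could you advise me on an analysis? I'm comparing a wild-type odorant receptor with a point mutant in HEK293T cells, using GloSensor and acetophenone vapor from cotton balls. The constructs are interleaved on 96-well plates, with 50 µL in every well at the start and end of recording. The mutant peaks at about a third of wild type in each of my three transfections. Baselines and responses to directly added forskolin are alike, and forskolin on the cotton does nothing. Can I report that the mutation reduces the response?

The size of a vapor response depends on how much medium covers the cells. Wells thinned to around 20 µL can lose most of their signal despite the shorter diffusion distance, so a construct can look defective simply because its wells held less. Your constructs both sat in 50 µL throughout, which removes that explanation. You can read the difference in the ordinary way.

1. For each construct, subtract its unstimulated trace from its acetophenone trace at every time point.
2. Find the corrected peaks, and average replicate wells within each transfection.
3. Divide the mutant mean by the wild-type mean from the same plate.
4. Report the three ratios with their mean and spread, counting each transfection as one replicate.

Your forskolin controls support this interpretation, since they indicate comparable reporter performance and give no sign of dripping. There is no reason to rerun the comparison at other volumes.

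Go ahead and state that the mutant responds less at this acetophenone dose. To say why, you would need the usual follow-up work on surface expression and concentration dependence.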